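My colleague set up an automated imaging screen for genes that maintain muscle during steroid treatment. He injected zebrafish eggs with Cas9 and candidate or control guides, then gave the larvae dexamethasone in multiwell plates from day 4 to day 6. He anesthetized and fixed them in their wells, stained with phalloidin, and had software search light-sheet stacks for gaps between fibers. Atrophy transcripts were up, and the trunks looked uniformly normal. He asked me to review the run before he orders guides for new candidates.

I would keep the current candidates, because this run may never have tested their muscle strength. Larvae resting in wells probably exert too little force to detach weakened fibers, and better optics cannot find a gap that has not formed.

The screen needs one more step between dosing and anesthesia. Give the larvae room to swim, and hold them at 39 °C for an hour. Measure the liquid temperature in both edge and center wells, use equal volumes, and distribute control-guide fish across every plate. Include vehicle wells for each guide and duplicate plates at 28.5 °C. Afterward, tally deaths, add tricaine, and fix without delay.

Support for the exact conditions is slim, so try a control plate first. Look for modest detachment with dexamethasone and little without it, and reduce the time if fish die. Check the software's calls against blinded manual counts. Film the warm plates too, since a knockout that barely moves could escape damage. Candidates can then be ranked by how readily their fibers detach under heat challenge.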